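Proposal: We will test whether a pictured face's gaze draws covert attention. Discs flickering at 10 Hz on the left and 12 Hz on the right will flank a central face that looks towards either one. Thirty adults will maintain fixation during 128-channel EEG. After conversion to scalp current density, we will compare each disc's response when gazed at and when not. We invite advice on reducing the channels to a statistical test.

Review: The reduction requires a decision about where to measure a change whose location is unknown. It is tempting to measure where the signal is largest, but that assumes the manipulation multiplies a pattern of fixed shape. If the pattern widens, its summit may hardly move while its outskirts rise.

Here the summit will usually lie over the hemisphere opposite each disc. A test confined there could understate the effect of gaze, and the applicants might report that the face fails to direct attention when it succeeds.

With lateralized flicker, attention effects can in fact appear on the same side as the stimulus, although the response peaks opposite it. Widening is an untested explanation, and contralateral gain also occurs, so both hemispheres need searching. Choosing peaks from pooled conditions avoids circularity but leaves this risk intact.

I recommend a cluster-based permutation test over all electrodes. For each disc, form each participant's gazed-at minus not-gazed-at map. Threshold paired t-values at p < .05 and sum adjacent values of the same sign, letting neighbours connect across the midline. Randomly flip the signs of participants' whole maps at least 1,000 times, saving the largest absolute cluster sum each time. Accept clusters beyond that distribution's 95th percentile, with further correction for the two tags.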